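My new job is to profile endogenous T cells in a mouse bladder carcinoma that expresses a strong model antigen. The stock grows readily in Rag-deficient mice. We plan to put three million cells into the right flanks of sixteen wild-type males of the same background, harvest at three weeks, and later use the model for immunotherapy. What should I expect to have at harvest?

I needn't doubt that the stock can form tumors, since it does so in mice without mature lymphocytes.

But those hosts lack exactly what I intend to study, and it can act long before I look. A graft that advertises itself as foreign may be cleared while it is still small. In my wild-type males, CD8 cells would do the clearing, so I suspect I'd get fewer than sixteen tumors, some too small to profile. I might then abandon a usable line.

Would holding those cells back leave me only a few bystanders? It doesn't in subcutaneous pancreatic tumors with a strong antigen. There, brief depletion can let every graft grow, and by about three weeks CD8 cells have rebounded into a dense infiltrate displaying exhaustion markers. The likely reason is that antigen is still on offer when they return. I can't assume the same timing in a bladder line.

So I'll pilot a single 200 µg intraperitoneal dose of depleting anti-CD8 on inoculation day against an isotype control. I'll bleed after a few days and weekly thereafter, then compare take, growth and CD8 cells per gram. If take is reliable anyway, I'll drop the antibody.

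If we keep it, the immunotherapy work needs more. Disrupting the implantation response can stop radiation plus anti-CTLA4 from curing tumors, though beginning both three weeks after depletion hasn't been tested. I'll include undepleted treated controls and stain both groups for CD103, a marker of residency.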